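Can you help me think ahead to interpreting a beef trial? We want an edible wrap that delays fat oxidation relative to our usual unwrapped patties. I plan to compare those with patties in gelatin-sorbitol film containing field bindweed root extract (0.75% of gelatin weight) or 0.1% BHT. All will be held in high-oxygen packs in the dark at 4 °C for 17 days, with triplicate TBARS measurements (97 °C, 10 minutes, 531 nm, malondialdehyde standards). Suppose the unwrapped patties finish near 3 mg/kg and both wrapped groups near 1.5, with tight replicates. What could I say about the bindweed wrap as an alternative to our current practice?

I'll start with whether TBARS suits this material. It is a long-established assay for rancidity in fatty foods, including meat, and it relies on unsaturated fat yielding malondialdehyde with little else producing colour near 531 nm. Chilled beef in high oxygen fits that well, so my question is what the wrap adds. Sorbitol is not a reducing sugar, and the extract is only 0.75% of the gelatin in a thin film. Any plant colour would tend to raise the reading. Film included in the sample could dilute the meat or bind some aldehyde, but at roughly a few percent of the weight, beside far more meat protein, it is very unlikely to halve the result.

Next I wonder whether the gelatin itself provides the protection by restricting oxygen. It could contribute, although its barrier weakens when it is wet. Without a plain film group I can't divide the benefit between film and extract, and matching the BHT film doesn't settle that. But you are asking whether the complete wrap beats unwrapped patties, and you have exactly that comparison. Even if the film did all the work, that answer would hold.

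My remaining concern is the word edible. Field bindweed root contains tropane-type alkaloids and purgative resin glycosides. The amount per patty would be small, and it doesn't affect the oxidation result, but food use needs its own safety and regulatory clearance.

With those results, I would say that the bindweed wrap reduced lipid oxidation relative to your current practice, halving day 17 TBARS from about 3 to 1.5 mg/kg and performing similarly to the BHT film under these storage conditions. That makes it an effective candidate replacement, subject to food clearance and acceptable taste. I would credit the wrap as a whole, and add a plain film group only if you want to know whether the extract earns its place.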